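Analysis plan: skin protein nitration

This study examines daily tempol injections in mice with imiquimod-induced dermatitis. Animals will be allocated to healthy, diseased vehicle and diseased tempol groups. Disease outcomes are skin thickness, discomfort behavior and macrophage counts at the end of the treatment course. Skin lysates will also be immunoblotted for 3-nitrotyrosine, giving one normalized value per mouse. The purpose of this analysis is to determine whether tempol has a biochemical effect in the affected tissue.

Each blot value arises from the nitrated protein present at the moment of freezing. That amount declines within 30 minutes of tempol administration and regains diseased levels by 24 hours, even where pathology is reduced. Sampling only on the day after dosing would therefore risk a false negative.

The primary comparison will be tempol versus vehicle in a dedicated cohort euthanized 30 minutes after its last scheduled injection. Injections will be staggered, time since cream application will be matched, and skin will be frozen on excision. Further tempol and vehicle groups collected at 24 hours will address persistence only.

The outcome will be whole-lane density divided by GAPDH density, using about 50 µg of protein extracted in 2% SDS with protease inhibitors. Treatment contrasts will be interpreted only if diseased vehicle values exceed healthy values.

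An early reduction alone will be reported as transient suppression, and a null result at 24 hours will not count as drug failure. Because support for these times is limited, any claim about peak or duration will require additional sampling points.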